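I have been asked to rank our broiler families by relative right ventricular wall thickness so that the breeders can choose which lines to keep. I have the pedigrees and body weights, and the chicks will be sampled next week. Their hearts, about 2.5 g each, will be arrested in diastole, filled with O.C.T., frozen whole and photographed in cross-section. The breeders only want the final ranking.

My ranking depends on which hearts survive freezing intact. If the thinnest walls tear most readily, discarding them would make thin-walled families look thicker, and a pedigree model would not repair that.

My instinct is to restore end-diastolic volume, but that is about triple what I should inject. Even a single stroke volume can burst the right wall, probably because the medium swells as the tissue loses its stretch. Inspecting hearts after injection would not warn me.

So I will predict stroke volume in millilitres as 0.175 × M^1.05 from heart mass M in grams, and put half into each ventricle. For 2.5 g, I need 0.23 mL. Half is only a working rule, so I will cut some spares first, reduce the fraction if I find splits, and hold it constant across families.

I will then average free-wall readings from intact hearts at a matched level and divide by 2 × √(A/π), where A is total section area. I will send the ranking with each family's exclusions and explain that these values may differ from thickness in life.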